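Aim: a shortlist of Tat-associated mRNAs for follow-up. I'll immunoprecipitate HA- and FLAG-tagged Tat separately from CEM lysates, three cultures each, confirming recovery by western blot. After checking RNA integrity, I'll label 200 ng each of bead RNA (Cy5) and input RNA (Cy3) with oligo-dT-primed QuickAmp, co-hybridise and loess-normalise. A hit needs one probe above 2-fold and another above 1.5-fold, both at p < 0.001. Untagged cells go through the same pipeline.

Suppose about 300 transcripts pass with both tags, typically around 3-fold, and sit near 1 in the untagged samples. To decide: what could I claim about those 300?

Bead RNA differs from input in its dye as well as in Tat selection. Loess removes intensity-dependent bias but not transcript-specific bias, and both tags would share the latter. To explain the hits, however, it would have to reach about 3-fold on those particular transcripts. The untagged samples have the same sequences, labelling and dye orientation, yet sit near 1. Dye bias is therefore not a credible explanation, and a dye swap would add little. The same comparison argues against preferential sticking to beads or antibodies.

Tagged cells also differ from untagged cells because Tat can change transcription. Each pull-down is compared with its own input, though, so abundance changes largely cancel.

What does not cancel is anything that Tat itself brings down. It is a basic, RNA-binding protein with many partners, so association could be indirect or could form after lysis. Both tags would reproduce this, and untagged cells would not reveal it. That is plausible for some hits, but it limits claims of direct binding in cells without undermining a shortlist of associated RNAs.

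The 300 can be reported as candidate Tat-associated mRNAs, reproducibly and Tat-dependently enriched from CEM lysates with two tags. Because equal masses were labelled and normalised, 3-fold means enrichment relative to the typical transcript, and does not give the fraction bound. The list is fit for follow-up by RT-qPCR, with crosslinking needed to establish direct contact in living cells.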